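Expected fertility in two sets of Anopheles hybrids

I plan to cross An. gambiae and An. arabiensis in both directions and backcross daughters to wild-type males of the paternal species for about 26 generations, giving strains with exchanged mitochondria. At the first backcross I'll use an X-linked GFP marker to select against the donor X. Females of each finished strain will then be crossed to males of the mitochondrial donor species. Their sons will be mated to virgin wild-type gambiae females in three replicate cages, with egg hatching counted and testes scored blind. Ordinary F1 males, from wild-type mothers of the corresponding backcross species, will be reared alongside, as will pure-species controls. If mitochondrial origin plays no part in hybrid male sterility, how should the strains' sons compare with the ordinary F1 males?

It helps to follow one son from the egg onwards. Suppose his mother comes from the strain with gambiae mitochondria and an arabiensis nucleus. She supplies an arabiensis X and autosomes, and an egg stocked with products of her arabiensis nuclear genes. His father supplies a gambiae Y and autosomes. As his testes develop through the larval and pupal stages, his germ cells meet the same nuclear incompatibilities as those of an ordinary F1 with an arabiensis mother. Only his mitochondria differ, and the same logic holds in the reciprocal direction.

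The main thing that could spoil this match is leftover donor nuclear DNA, since a retained segment could make him homozygous at a locus where ordinary F1 males are heterozygous. But unselected donor DNA halves with each backcross, leaving an expected fraction of roughly one in a hundred million after 26. A segment would need strong selection in its favour to persist, and would then have to affect fertility. The X is the chief concern for sterility, and you select against it at the outset, with the inversion differences between the species limiting recombination and later backcrosses diluting any remnants. Residual DNA is therefore unlikely to alter your comparison.

By the time he enters the mating cage, his testis defects are already established and will not fade with waiting or transfer. He might fail to mate, which would also give no larvae, but your testis scores assess the developmental defect directly, and the pure-species controls show whether the cages support mating.

If mitochondrial origin plays no part, each strain's sons should be as sterile as their matched ordinary F1 males, with essentially no hatching and the same range of testis defects, while pure-species controls remain fertile. The two cross directions may differ in severity, so compare each strain with the F1 whose mother shares its nuclear species, as you plan.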